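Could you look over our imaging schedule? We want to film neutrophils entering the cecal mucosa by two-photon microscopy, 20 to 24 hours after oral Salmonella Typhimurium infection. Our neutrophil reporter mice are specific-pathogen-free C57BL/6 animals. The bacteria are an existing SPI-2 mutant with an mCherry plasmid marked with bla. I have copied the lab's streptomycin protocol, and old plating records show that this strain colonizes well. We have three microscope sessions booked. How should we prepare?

The customary streptomycin dose assumes that intact SPI-1 ensures early colitis, but a SPI-2 mutant can fill the cecum while barely inflaming it at 24 hours. You could end up filming quiet tissue. Ampicillin leaves a different microbiota and gives early inflammation more reliably, so I would proceed as follows.

1. Verify that your bla-marked strain grows on ampicillin, since leftover drug could suppress sensitive bacteria.
2. Replace streptomycin with one oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water for every mouse.
3. After 24 hours, collect baseline feces and infect orally with 5 × 10^7 CFU.
4. Before using a microscope slot, take a few animals to your imaging time. Look for about 10^9 CFU/g feces, lipocalin-2 rising from a low baseline to well above 200 ng/g, and inflamed cecal sections.

Rehearse with the mCherry strain itself, because plasmids can alter virulence. The evidence for this regimen comes from one institution, so the rehearsal also tells you how well it suits your colony.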